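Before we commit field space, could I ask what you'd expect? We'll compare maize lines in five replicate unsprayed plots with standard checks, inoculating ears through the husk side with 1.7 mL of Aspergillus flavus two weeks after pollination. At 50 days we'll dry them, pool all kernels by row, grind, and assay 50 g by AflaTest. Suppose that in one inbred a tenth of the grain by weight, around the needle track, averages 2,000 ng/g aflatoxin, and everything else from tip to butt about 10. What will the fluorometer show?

I start with the mass balance, because grinding pooled kernels gives a weighted average. The tenth around the needle track contributes 0.1 × 2,000, or 200 ng/g, and the remainder contributes 0.9 × 10, or 9 ng/g. That makes 209 ng/g in the meal.

Could toxin from elsewhere on the ear distort that? In unsprayed plots, insects can encourage infection at the tip, and inoculum might run down to the base. But the grain from tip to butt is stated to average about 10 ng/g, so those sources are already included and supply only about 4% of the total. That background would need to exceed roughly 100 ng/g to raise the result by half, so it does not matter for this inbred.

I also wonder whether 50 g will represent such patchy material. A scoop of whole kernels could easily contain too many or too few contaminated ones, but here the entire row is ground first. With fine grinding and thorough mixing, the hot kernels are spread over many particles, leaving moderate scatter without a systematic shift.

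Finally, I consider the assay itself. The affinity column isolates aflatoxins from other fluorescent material in maize, and about 200 ng/g is within the range of the usual maize procedures. Incomplete recovery could lower the reading somewhat. Rows exceeding the limit of your chosen procedure would need their extracts diluted.

I expect the fluorometer to show about 200 ng/g, with a nominal value of 209 and individual readings of perhaps 150–250 as a rough allowance for recovery and subsampling. That is a valid whole-row average for comparison with your checks. About 96% of it comes from around the needle track, so it would not by itself show that toxin had spread through the ear.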